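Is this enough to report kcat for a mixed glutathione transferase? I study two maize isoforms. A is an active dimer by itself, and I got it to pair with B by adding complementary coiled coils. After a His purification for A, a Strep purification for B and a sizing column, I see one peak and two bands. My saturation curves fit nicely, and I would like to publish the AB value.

Dividing Vmax by total dimer is standard, but it credits AB with any activity from AA, which can remain about half the sample after all those steps. Measure the molar A:B ratio R by quantitative mass spectrometry. If only AA and AB are present, AB's share is f = 2/(R + 1). Assay AA alongside, then use k_AB = [k_obs − (1 − f) × k_AA]/f, assuming independent activities. Cross-check with a homodimer-breaking mutation. For EGFR/HER2, replacing EGFR's dimerization arm spares the heterodimer, but your isoforms need their own equivalent.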